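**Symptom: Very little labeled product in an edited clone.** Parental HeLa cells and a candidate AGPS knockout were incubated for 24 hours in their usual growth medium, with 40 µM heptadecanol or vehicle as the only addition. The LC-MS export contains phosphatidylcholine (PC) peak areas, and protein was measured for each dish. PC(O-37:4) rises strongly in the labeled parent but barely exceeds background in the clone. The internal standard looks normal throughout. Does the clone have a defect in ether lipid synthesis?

Cells build heptadecanol into both ether PC and ether phosphatidylethanolamine (PE), and without added fatty acid either class reveals a synthesis defect. The two can part ways when palmitate is supplied. Palmitate lowers labeled ether PC in wild-type HeLa cells, and in cells lacking peroxisomal beta-oxidation it restores ether PE while ether PC stays low. In that situation PC alone misleads, and rescue must be judged from background-subtracted PE(O-39:7).

These dishes received only heptadecanol or vehicle, so the PC result can be read at face value. Complete the analysis as usual.

1. Confirm that PC(O-37:4) is abundant and rises with labeling time in the parental line, if this has not already been established.
2. For each dish, divide the marker area by the area of the PC(14:0/14:0) standard, multiply by the amount of standard, and divide by milligrams of protein. Use arbitrary units, because lipid species differ in instrument response.
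3. Subtract each line's vehicle value from its labeled value to obtain synthesis.
4. Compare the clone with the parent across replicates. Cells lacking AGPS should show almost no synthesis.
5. Leave odd-chain diacyl lipids out of the calculation. They form without peroxisomes, so finding them in the clone does not imply a working ether lipid pathway.

If the corrected value is close to zero, report defective ether lipid synthesis, consistent with loss of AGPS. You do not need to acquire PE data to reach that conclusion. The result describes net incorporation over the labeling period and says nothing about the cells' own fatty alcohol supply, which heptadecanol bypasses.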